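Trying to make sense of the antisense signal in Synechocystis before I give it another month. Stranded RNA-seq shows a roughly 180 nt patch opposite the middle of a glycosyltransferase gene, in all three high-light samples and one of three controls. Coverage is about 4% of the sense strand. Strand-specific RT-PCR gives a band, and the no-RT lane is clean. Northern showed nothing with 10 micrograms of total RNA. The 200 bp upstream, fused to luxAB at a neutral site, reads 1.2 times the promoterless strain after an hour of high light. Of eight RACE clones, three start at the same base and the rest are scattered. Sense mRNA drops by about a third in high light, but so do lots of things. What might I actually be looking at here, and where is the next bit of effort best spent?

My best bet is a real but scarce, unstable antisense transcript, possibly more abundant in high light, with no evidence yet that it regulates anything. Such transcripts are common in Synechocystis. Three matching RACE clones hint at a start site, and a blank Northern is unsurprising at this abundance. I'd give the sense decrease little weight and treat the 1.2-fold lux result as unresolved. An insert can shift the background, for example by reducing readthrough, so a real weak promoter can match the promoterless strain.

The next possibility is a reverse transcription artefact from the sense RNA. Your no-RT lane excludes DNA, but not self-priming or spurious second-strand synthesis. The third is a processed remnant of a longer antisense or readthrough transcript, which would fit the scattered ends. Simple strand leakage is less likely, because it should follow sense coverage along the whole gene.

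Spend an afternoon on existing data first. Compare your 4% with the antisense fraction across other genes, and look for your RACE position in the published Synechocystis PCC 6803 transcription start maps, which include high light. Check for a plausible minus 10 element just upstream, too.

Then give it one week at the bench. Repeat the RACE using adapter ligation, with and without RppH or polyphosphatase treatment, on two independent high-light cultures. Enrichment of that same end after treatment indicates a primary start, whereas equal recovery suggests processing. Independent cultures matter because your three clones could be PCR siblings. Alongside, run tagged-primer RT-qPCR, reverse transcribing at about 55 °C with actinomycin D, and include a reaction with enzyme but no primer. If that control gives your original band with the original PCR primers, the earlier result could be self-priming.

If you find a primary start and reproducible induction, the month is justified. Disrupt the minus 10 element in the chromosome with changes synonymous in the glycosyltransferase, segregate fully, and see whether the sense mRNA still falls. In parallel, put the same change into your lux fragment as its baseline, ideally hitting the conserved A at minus 11 or T at minus 7. A reproducible drop shows promoter activity. Without a primary start and induction, I'd record it as a candidate and move on.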